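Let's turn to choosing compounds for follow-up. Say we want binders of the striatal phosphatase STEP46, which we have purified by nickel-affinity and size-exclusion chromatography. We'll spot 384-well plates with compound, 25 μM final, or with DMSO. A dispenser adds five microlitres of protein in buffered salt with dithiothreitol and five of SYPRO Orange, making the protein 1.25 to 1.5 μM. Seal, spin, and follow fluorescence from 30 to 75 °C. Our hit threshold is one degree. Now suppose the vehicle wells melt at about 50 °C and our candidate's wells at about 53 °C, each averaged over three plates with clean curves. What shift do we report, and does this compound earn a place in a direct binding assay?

A thermal shift compares unfolding with and without compound, so the question is whether anything besides binding could separate these wells by three degrees.

Protein delivery is one possibility. Unfolded protein aggregates, which can make the apparent melting temperature depend on concentration. However, 1.25 to 1.5 μM is only a 20% range, which would probably move the midpoint by a few tenths of a degree at most. Dispensing differences mainly change the height of the curve. A three-degree error would probably need a severalfold difference that followed this candidate across three plates, which is implausible with a shared dispenser and clean curves.

The reagents also deserve a look, because STEP has a reactive catalytic cysteine. Dithiothreitol keeps it reduced, but can generate peroxide with redox-cycling compounds, and nickel carried over from purification could bind the protein or promote oxidation. Size exclusion should have removed most free nickel, however, and nothing suggests that this candidate is a redox cycler. Such damage would also more often lower or broaden the transition than raise it cleanly.

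Finally, SYPRO Orange can favour unfolded protein, and DMSO can alter stability, but both are present in the vehicle wells, as are the same salt, plastic, seal and spin. A compound that fluoresced or formed dye-binding aggregates would escape that cancellation, but would usually produce a high baseline or a distorted curve. Simple quenching would reduce the signal without moving its midpoint. None of these is a likely source of a clean, repeated shift.

The result to report is an apparent ΔTm of about +3 °C at 25 μM compound, from 53 °C minus 50 °C. That is three times the hit threshold, and the compound earns its place in a direct binding assay, which can confirm the interaction and measure its affinity.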